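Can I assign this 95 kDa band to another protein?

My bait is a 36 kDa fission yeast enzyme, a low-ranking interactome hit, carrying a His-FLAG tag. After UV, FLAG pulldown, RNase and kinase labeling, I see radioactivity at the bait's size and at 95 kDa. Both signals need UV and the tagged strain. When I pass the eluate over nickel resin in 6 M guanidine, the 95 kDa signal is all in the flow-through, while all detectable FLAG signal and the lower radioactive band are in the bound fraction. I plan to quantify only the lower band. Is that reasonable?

Yes, your nickel step justifies it.

An unexpected band deserves caution when it coincides with a minor tag-reactive species. A weak hit can do much of its binding through a rare, slowly migrating form, and calling that form a partner would discard the result you wanted. Tag dependence alone cannot decide this, because a partner also needs the bait to come down.

Your upper band, though, separates from the tagged protein under denaturing conditions. A larger form of the bait would bring its FLAG signal with it, and your flow-through has none. The ordinary interpretation, a co-purifying RNA binder, fits. The lower band stays with the bait through guanidine, as covalently attached RNA should.

I would finish like this:

1. Run inputs and immunoprecipitates washed with 1 M NaCl, including your no-UV and untagged samples and a known binder. Load the nickel fractions too, after removing the guanidine, which precipitates with SDS.

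2. Record radioactivity across the full membrane, then probe it for FLAG at several exposure lengths.

3. Align the images and confirm that the lower signal sits on the bait, with similar bait recovery in the unirradiated sample.

4. Subtract background from that band's counts and divide by its unsaturated FLAG signal. Do not add the 95 kDa counts, since they would credit your enzyme with another protein's RNA.

5. Repeat from a fresh culture and report UV-dependent labeling of the bait that survives denaturing repurification. Describe the upper band as an unidentified co-purifying species.

If you care what that species is, send the corresponding region from a nonradioactive preparation for mass spectrometry. You do not need its identity to make your claim. Just avoid ranking the two proteins' affinities by brightness, since their amounts, crosslinking and labeling efficiencies may all differ.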